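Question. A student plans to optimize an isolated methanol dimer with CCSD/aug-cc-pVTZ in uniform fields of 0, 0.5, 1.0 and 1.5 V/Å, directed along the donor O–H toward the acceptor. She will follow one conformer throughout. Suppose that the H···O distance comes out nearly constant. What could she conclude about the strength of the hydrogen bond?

Model answer. One local dimension is being asked to report the cost of separating a whole system. When an outside influence redistributes charge throughout that system, the cost can change while the dimension stays put.

Here the field polarizes the donor and can draw electron density between the molecules. In the water dimer, binding clearly strengthens above 0.5 V/Å although the contact length plateaus up to about 2 V/Å. Methanol may behave similarly, so concluding that strength is unchanged risks missing a real increase. She could claim only that the distance is insensitive.

To settle the matter, she should report binding energy against monomers in the same field. At each field she should optimize methanol alone with its dipole aligned, obtain CCSD(T) energies at the basis set limit, and subtract the dimer's energy from the sum for the two monomers. A rising value means stronger binding. A growing donor O–H red shift, checked against the monomer's own shift, would support that reading. Wherever the two disagree, as they do for water near 0.5 V/Å, she should follow the energy.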